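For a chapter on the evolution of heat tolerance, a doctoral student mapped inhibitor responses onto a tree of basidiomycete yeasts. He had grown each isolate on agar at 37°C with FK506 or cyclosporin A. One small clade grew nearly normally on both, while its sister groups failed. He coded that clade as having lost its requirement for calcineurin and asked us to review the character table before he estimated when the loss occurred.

Delete the calcineurin catalytic subunit in the tolerant clade before dating anything, and expect a larger defect than either drug produced. The table currently records drug response. FK506 works through FKBP12 and cyclosporin A through cyclophilin A, but both may leave enough enzyme active to support growth. Failure of the sister groups says little about inhibition inside this clade, and its members could simply have inherited the same tolerance.

We recommend two independent mutants for every background he intends to code, including sensitive ones. Complementation is best done at the native locus, because insertion elsewhere may restore only some traits.

He should spot fivefold series of mutants and parents onto vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A, then hold them at 24°C and 37°C for 48 hours. The character to score is the untreated mutant's deficit against its untreated parent, roughly 5^n-fold for n missing spots, taking any deficit at 24°C into account.

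Next he should set the untreated mutant beside the treated parent. Poorer mutant growth suggests that the drug left activity behind. Further damage to a mutant from either drug, particularly FK506, signals extra targets. Where that toxicity dominates, the drug effect is no longer a floor.

Comparing mutants between clades will then expose any true variation, which can accompany incomplete inhibition. Moving the heated plates to 24°C for 48 hours will show which mutants paused and which died.

Even a mutant that keeps growing on agar should not yet be coded as a loss. In liquid it may be as impaired as the sister groups' mutants, so he needs triplicate shaken growth curves at both temperatures for up to 96 hours.

Little genetic evidence exists on how widely this pattern holds, and his old scores cannot be rescaled. Tolerant isolates without mutants should be coded as unknown. There may be no loss to date.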